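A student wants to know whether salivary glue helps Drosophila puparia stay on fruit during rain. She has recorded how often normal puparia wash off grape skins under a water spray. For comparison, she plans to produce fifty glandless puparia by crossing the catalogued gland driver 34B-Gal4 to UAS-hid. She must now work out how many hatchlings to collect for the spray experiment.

Will a large collection supply her fifty puparia?

It is unlikely to. Larvae do not survive hid under 34B, AB1, C147 or T155, probably owing to expression in indispensable tissues.

What should she change?

She should drive hid with unshocked GawB-derived hsp70-Gal4, whose constant gland activity removes the glands but allows pupariation on fresh, moist yeast paste. Cultures belong at 25°C and must never reach 30°C, which risks body-wide expression.

How many hatchlings does she then need?

She needs at least 50/p, where p is the lower confidence limit for the fraction pupariating in a pilot with confirmed ablation.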